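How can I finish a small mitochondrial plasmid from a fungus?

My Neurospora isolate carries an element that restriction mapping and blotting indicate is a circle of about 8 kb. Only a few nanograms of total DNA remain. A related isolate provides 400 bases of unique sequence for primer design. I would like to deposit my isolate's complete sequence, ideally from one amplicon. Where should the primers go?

Point them toward each other, with 5′ ends about 130 bp apart and no overlap between binding sites, and use PrimeSTAR GXL. You might expect only a tiny fragment, but this enzyme also delivers the complete circle plus that fragment, nearly as efficiently as outward primers would. Both sites then recur inside the product. Outward primers would leave you depositing about 50 bases of the relative's sequence as your own.

A 10 µL reaction takes GXL buffer, 0.25 U polymerase, 200 µM dNTPs, 0.25 µM of each oligo and about 1 ng DNA. Denature for 30 seconds at 98°C, then give 30 cycles of 98°C (10 seconds), 60°C (15 seconds) and 68°C (2 minutes).

Cut the upper band from a 0.7% gel and sequence it. Assemble, remove terminal oligo sequence and join the repeated ends. At each site, trust only reads extending beyond that primer's 5′ end, and verify mixed calls separately.

Tandem repeats produce this band too, so it cannot itself justify annotating the element as circular.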